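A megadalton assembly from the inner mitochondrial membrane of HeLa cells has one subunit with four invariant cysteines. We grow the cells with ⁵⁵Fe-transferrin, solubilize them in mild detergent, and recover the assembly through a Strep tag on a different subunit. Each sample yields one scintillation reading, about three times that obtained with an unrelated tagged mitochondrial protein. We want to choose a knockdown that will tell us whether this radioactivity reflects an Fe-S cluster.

Write the resin counts per milligram of input as C = S + B, where S is iron bound at the site and B is iron carried along nonspecifically. Here S is about 2B, so C is about 3B.

A useful knockdown must lower S while holding B steady. Removing ISCU2 lowers S, but it also triggers an iron-starvation response that fills mitochondria with iron, probably in aggregates that raise B. If B triples, complete cluster loss gives C = 0 + 3B, exactly the starting value. Any further increase makes the counts climb. Subtracting a knockdown-matched control is not a validated fix, since different baits may collect different amounts of aggregate.

Removing the cysteine-bearing subunit can instead eliminate S without altering cellular iron. Therefore, deplete that subunit and any other suspected ligands, verify that lysate ⁵⁵Fe per milligram is comparable, and test whether C approaches the unrelated bait's value. Blot for bait and partners, because disassembly also lowers S. Identifying the cluster itself takes spectroscopy or a structure.

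Reports on how B behaves are mixed, so measure control-resin counts and lysate iron in a trial ISCU2 knockdown.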